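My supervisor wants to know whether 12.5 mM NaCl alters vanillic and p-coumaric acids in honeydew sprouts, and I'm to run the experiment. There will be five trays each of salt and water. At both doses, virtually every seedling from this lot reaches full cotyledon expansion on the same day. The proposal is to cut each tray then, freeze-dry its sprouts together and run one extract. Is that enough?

What would make one extract per tray misleading? With melon, it's having an early wave and a late wave. Sprouts that arrive at the same stage a week apart differ severalfold in phenolic acids and can react differently to salt. If salt also enlarges the late wave, a mixed sample changes merely because its makeup has changed. With a lot like that, I'd assay the waves separately.

Here, though, the seedlings are ready on the same day, and that holds in the salted trays as well as the controls. I have no second wave to mix in. The odd straggler carries too little mass to shift a tray's value, so waiting another week for it would add work without changing my answer.

I'll cut the fully expanded sprouts once, noting the day, number and weight for each tray. Then I'll freeze-dry and grind each tray's harvest, measure both acids per gram of dry mass, and compare the five salted trays with the five controls. The proposal goes ahead as written, with ten extracts.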